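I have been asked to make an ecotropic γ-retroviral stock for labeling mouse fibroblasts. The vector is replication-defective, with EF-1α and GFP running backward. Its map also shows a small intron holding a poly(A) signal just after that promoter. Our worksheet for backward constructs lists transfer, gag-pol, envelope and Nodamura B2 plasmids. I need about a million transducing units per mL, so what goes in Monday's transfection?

Habit says to include B2 against double-stranded RNA, but this intron already prevents that RNA by ending the antisense transcript early. With nothing to rescue, B2 can lower titer, so I will leave it out. The evidence is narrow and the mechanism unproven, so I can check with three paired preparations, substituting empty plasmid for B2.

If yield stays poor, I will look for competing splice sites around the packaging signal. Should we switch to VSV-G, I will also suspect spliced progeny re-entering the producers and restoring double-stranded RNA.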